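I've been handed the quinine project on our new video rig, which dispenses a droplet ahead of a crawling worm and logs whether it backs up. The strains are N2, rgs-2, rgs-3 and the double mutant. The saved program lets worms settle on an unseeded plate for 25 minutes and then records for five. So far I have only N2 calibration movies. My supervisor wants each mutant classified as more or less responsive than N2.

Most people would run the saved program on all four strains and compare the bars. But settling time is time off food, and these mutants move from poor avoidance to hypersensitivity on different schedules. The singles cross over by about 30 minutes, whereas the double needs roughly 45 to become hypersensitive to dilute quinine and 60 to avoid strong quinine normally. The rig could reproducibly label the double insensitive just because I recorded too early. I need a full hour's series for every strain.

1. I'll start each plate's clock when its worms leave the lawn, counting washing and settling.
2. I'll record at 10, 30, 45 and 60 minutes, with new animals for each point and staggered transfers so plates never queue for the camera. N2 goes in at every point, since its avoidance falls with food deprivation.
3. Each point gets buffer, 1 mM quinine for hypersensitivity and 10 mM for response failure. I'll count a response when a forward-moving worm reverses within four seconds of contact.
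4. I'll collect at least 40 worms per condition over three days. That pins differences down only to about 20 percentage points, so subtle effects will need more.
5. For each dose and time, I'll calculate the mutant fraction responding minus the N2 fraction, plot it against time and test the genotype-by-time interaction. Any curve still rising at an hour gets later points.
6. I'll choose routine recording times from the curves, confirm them on fresh worms and attach a dose and time to every classification.

The evidence behind those expected times is narrow, so my own curves take priority. If the double recovers at 10 mM and overreacts at 1 mM, that would fit excess signaling in ASH, which I could test by calcium imaging.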